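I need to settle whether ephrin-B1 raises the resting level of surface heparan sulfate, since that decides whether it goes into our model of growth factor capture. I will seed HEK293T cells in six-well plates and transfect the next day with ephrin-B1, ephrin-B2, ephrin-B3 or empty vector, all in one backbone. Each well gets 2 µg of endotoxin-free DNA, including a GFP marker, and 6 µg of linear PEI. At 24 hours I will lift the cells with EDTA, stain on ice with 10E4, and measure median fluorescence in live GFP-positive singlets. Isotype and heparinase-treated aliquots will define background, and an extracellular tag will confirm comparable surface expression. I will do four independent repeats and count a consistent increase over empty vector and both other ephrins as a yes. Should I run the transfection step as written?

My claim would be about resting heparan sulfate, so the cells must reach the cytometer with that surface reasonably undisturbed. Lifting with EDTA spares the proteoglycan cores that trypsin would cut, and staining on ice limits internalisation. Heparinase establishes that the signal is heparan sulfate, live gating removes sticky dead cells, and the tag guards against unequal ephrin expression. I am content with the harvest and the measurement.

The delivery reagent is harder to accept. PEI is a polycation, and its complexes with DNA enter cells largely by binding heparan sulfate proteoglycans and being internalised with them. At three parts PEI to one of DNA by mass, there is also free polymer available to bind the chains. After only 24 hours, surface heparan sulfate could be masked from 10E4, depleted or still being replaced. By gating on GFP, I would be selecting the very cells that took up the complexes.

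Does giving every well the same PEI cancel this? It does only if the disturbance is independent of the protein expressed. Ephrin-B1 might alter proteoglycan uptake or recycling, in which case faster recovery from PEI would look like a higher resting level. That could be specific to B1, beat both other ephrins and recur in all four repeats. Conversely, masking could flatten a real increase. I would then put a false term into the capture model or omit a true one, and neither background control would warn me. Waiting longer would help by an unknown amount, while cationic lipids can engage the same sugars.

I do not know how large the PEI effect would be, but it acts directly on the thing I am measuring and is easy to avoid. I will replace that step with electroporation of the same plasmids, which HEK293T cells tolerate well. Because the pulse is itself a stress, I will include untreated cells in each repeat, and will read an increase as a resting effect only if the empty-vector cells match their 10E4 staining.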